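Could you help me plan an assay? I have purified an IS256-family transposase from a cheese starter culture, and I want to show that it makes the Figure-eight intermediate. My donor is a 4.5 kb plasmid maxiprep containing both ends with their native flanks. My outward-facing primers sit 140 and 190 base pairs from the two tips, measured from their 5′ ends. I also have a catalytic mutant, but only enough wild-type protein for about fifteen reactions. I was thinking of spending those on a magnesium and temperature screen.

Spend your protein on donor topology first. Your maxiprep is mostly supercoiled, and that form can give no detectable joining with an active enzyme, even one that integrates best into supercoiled targets. Your whole screen could come out blank.

1. Before adding any transposase, cut the donor once in the backbone, away from both ends and their flanks. Confirm the digest on a gel and clean up the DNA.
2. Use this linear donor as the main condition, and run an equal amount of supercoiled donor in parallel.
3. Add two controls, one with a linear donor carrying a single end and one with your catalytic mutant.
4. Begin with submicromolar protein, such as 0.25 micromolar, since several micromolar may aggregate. Withdraw samples at intervals to choose the incubation time.
5. Stop the reactions, then linearize the supercoiled sample to guard against amplification bias. This only evens out the PCR and cannot recover joining that did not occur.
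6. Amplify with your outward-facing primers, because joining is likely to be too inefficient to see directly. Expect 140 + 190 base pairs plus a spacer. A spacer of 6–8 base pairs would give 336–338, though yours may differ.
7. Clone the band and screen a few dozen colonies, as many may not be junctions. Match each sequenced spacer to the donor flanks. The end whose flank supplied it was the one attacked, and either end can play that role.
8. If no junction appears, test the protein by integrating precleaved end oligonucleotides into a supercoiled target. Include the full subterminal binding site, and avoid ends shorter than about 25 base pairs.

The case for linear donor rests on endpoint PCR with one enzyme and one construct, and it may not hold for yours. When you have more protein, compare linear, relaxed circular and supercoiled donors by quantitative PCR. That will measure the difference and separate relaxation from the presence of free DNA ends.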